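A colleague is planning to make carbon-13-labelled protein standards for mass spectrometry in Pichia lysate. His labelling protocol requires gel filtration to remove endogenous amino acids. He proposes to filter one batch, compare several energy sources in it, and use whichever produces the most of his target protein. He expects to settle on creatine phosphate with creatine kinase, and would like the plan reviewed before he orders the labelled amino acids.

A ranking of energy sources applies to the kind of lysate in which it is measured. In crude Pichia lysate making green fluorescent protein, fructose-1,6-bisphosphate (FBP) yields about twice as much as creatine phosphate with creatine kinase. In gel-filtered lysate, creatine phosphate is expected to lead. A screen confined to filtered material can therefore mislead someone who could have skipped the column.

He cannot skip it. Crude lysate would carry unlabelled amino acids into his standards, so filtered lysate is both what he will screen and what he will use. His design is appropriate, and he can carry it out as follows.

1. Prepare and clarify one lysate, then gel-filter it exactly as he will for production. Pool the extract fractions so that every candidate receives the same material.
2. Hold the lysate concentration, target template, amino acid concentrations and incubation time constant, so that none of them can decide the ranking.
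3. Run each energy source in triplicate at a few magnesium levels, including creatine kinase wherever creatine phosphate is used. A single magnesium level might suit one candidate better than another.
4. Include no-template controls, measure the target with the same assay throughout, and subtract the corresponding background.
5. Take the highest-yielding condition into a small labelled reaction and confirm isotope incorporation by mass spectrometry, as he would for any new standard.

There is no need to add crude lysate to the comparison, since even an excellent yield there would not give him a usable standard. He also should not count on NAD, cyclic AMP and phosphate to make FBP competitive after filtration.

The plan is approved as written. He should screen in filtered lysate, with creatine phosphate and creatine kinase as his working choice.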